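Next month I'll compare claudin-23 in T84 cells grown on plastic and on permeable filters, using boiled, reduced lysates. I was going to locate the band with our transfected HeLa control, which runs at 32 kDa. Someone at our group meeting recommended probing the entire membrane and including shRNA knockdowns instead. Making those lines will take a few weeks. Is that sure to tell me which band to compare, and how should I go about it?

Yes, provided the knockdown takes and your antibody detects the endogenous protein. A band that falls with two independent shRNAs depends on claudin-23 expression, wherever it runs. Your HeLa lane can't supply that evidence. In boiled, reduced T84 lysates the protein appears near 130 kDa, about four times the control's mass, and you don't need to resolve that unexplained difference to identify the band.

Make the two knockdown lines separately, along with a non-silencing line, and grow all three on both supports. Harvest three to four days after confluence, keeping the lines matched, since differentiation raises claudin-23. Divide each lysate between boiling and warming to 37 °C, and blot the portions side by side. Image the intact membrane from around 15 to 250 kDa.

Should no band fall, test the knockdown by qPCR before replacing the antibody. Should the band be high only with boiling, suspect aggregation and switch to warming. Then compare plastic with filters using the band that both shRNAs reduce, normalized for loading, and report its apparent mass and preparation.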